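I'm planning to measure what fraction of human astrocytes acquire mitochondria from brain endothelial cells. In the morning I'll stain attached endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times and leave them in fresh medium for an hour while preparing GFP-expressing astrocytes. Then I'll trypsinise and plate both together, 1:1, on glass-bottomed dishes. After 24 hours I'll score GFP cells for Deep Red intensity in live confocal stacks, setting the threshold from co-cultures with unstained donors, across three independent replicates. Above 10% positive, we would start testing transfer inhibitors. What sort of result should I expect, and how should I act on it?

The score counts astrocytes containing Deep Red, so it measures mitochondrial transfer only if the dye stays with the organelles originally stained.

MitoTracker Deep Red is a membrane-permeant cation that accumulates in polarised mitochondria. Its thiol-reactive group anchors some of it to proteins, but the remainder can leave. Three rinses and an hour in fresh medium remove extracellular dye and some of that loose pool, without exhausting it. The donors then spend 24 hours beside an equal number of astrocytes, whose own mitochondria will concentrate whatever escapes. Cells damaged by trypsinisation add further dye and stained debris, which astrocytes readily engulf.

The unstained-donor threshold deals with autofluorescence and any GFP bleed-through, but contains no dye and so cannot account for leakage. Confocal stacks can distinguish internal signal from an overlying endothelial process, yet leaked dye will also be internal and convincingly mitochondrial. Three replicates would reproduce the same artefact. Even a negative conditioned-medium control would be incomplete reassurance, because dye may pass more efficiently between touching cells.

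The likely result is therefore a positive fraction well above 10%, possibly including most astrocytes, with signal throughout their mitochondrial networks. This could occur with little or no organelle transfer. Inhibitor tests would inherit the ambiguity, since a compound that changes membrane potential, dye efflux or cell contact could appear to block transfer.

The risk of a false positive is too high for this readout to trigger inhibitor work. The donors should instead express a mitochondrially targeted fluorescent protein, such as mito-mCherry, established well before co-culture so that no vector carries over. The same experiment can then score astrocytes containing red mitochondria within the GFP volume, and the 10% criterion should be applied to that fraction, which will probably be much smaller.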